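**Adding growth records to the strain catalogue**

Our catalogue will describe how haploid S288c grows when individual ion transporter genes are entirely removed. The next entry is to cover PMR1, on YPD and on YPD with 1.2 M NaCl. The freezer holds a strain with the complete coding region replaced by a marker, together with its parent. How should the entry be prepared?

A PMR1 deletion misleads on NaCl when it substitutes for evolved resistance alleles. This entry concerns complete removal, so the deletion is the correct strain.

1. Confirm both replacement junctions by PCR, because stocks can be mislabelled.
2. Bring replicate mutant and parent cultures to equal density, so that inocula are comparable.
3. Spot tenfold dilutions together on both media, to separate salt effects from general slow growth.
4. Incubate at 30 °C and photograph together for a fair comparison, expecting salt sensitivity.
5. Enter the result as the deletion strain's phenotype.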